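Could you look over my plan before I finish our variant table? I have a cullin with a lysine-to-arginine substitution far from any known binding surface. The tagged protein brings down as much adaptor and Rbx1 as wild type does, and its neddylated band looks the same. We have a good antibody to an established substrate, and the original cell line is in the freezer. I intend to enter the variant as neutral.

Leave that entry open until you have done two more experiments. Your blots show that the ligase assembles, but the scaffold can also influence whether the adaptor binds substrate. A conservative variant can pass all your checks and still show no detectable degradation.

First, pull down the adaptor from cells given empty vector, wild type or variant, with expression matched. Add a proteasome inhibitor shortly before harvest, since substrate accumulating behind an inactive ligase can disguise poor binding. Divide recovered substrate by recovered adaptor. A lower value with the variant than with wild type points to faulty recruitment.

Second, thaw your line and knock down the cullin and the adaptor individually, alongside several wild-type lines. Substrate should climb wherever the ligase works. A flat response despite good knockdown suggests that it was already off.

Interpret both beside uninhibited transfections, asking whether the variant lowers substrate and shortens its half-life as wild type does. Such hidden defects are thinly documented, and yours may well be neutral, but these results are what would justify the label.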